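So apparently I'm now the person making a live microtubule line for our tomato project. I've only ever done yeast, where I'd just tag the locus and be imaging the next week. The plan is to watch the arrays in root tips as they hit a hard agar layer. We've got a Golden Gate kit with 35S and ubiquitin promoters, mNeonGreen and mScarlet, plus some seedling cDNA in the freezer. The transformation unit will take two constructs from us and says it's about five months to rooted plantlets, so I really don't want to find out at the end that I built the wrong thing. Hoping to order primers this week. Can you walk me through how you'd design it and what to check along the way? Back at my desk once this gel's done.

I'd build two different reporters, both with mNeonGreen and a dicot ubiquitin promoter, since 35S can be patchy in root tips. Make one an N-terminal fusion to a tomato alpha-tubulin, and the other a fusion to the MAP4 microtubule-binding domain, taken from an existing plasmid. Tubulin is generally less disruptive but can incorporate poorly in roots, giving high cytoplasmic background, while MAP4 gives better contrast but bundles microtubules when overexpressed. Unlike in yeast, these insert randomly, so choosing among lines matters as much as design.

For primers, pick an alpha-tubulin well expressed in public root RNA-seq data and amplify its coding sequence from your cDNA. Keep its stop codon, omit the fluorophore's, and add a flexible linker of about ten residues. Remove internal BsaI and BpiI sites, or your kit's equivalents, with silent changes, and simulate the assembly to check overhangs and frame. Include a plant terminator, and ask the unit now which binary backbone, selection marker and cultivar they use.

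Before submitting, sequence both plasmids and infiltrate Nicotiana benthamiana leaves, looking for filaments after two or three days. Then make tomato hairy roots with Agrobacterium rhizogenes. That takes roughly a month and is your best insurance, because good leaf labelling doesn't guarantee good root labelling. If your slot can't wait, run it in parallel.

Consider adding a backup to that test. In Arabidopsis, changing Thr166 to alanine lets the beta-tubulin fusion GFP-TUB4 label root arrays instead of staying cytosolic, probably by preventing phosphorylation. This may not carry over to tomato, but you could mutate the equivalent residue in a root-expressed beta-tubulin and tag its N-terminus. Use its own promoter, since strong expression can impair growth, and submit it in place of the alpha-tubulin if it labels better and the roots grow normally.

Ask for 10 to 15 independent events per construct. Screen plantlet roots and keep at least three diploid lines with clear arrays, moderate brightness and no twisting or swelling. Budget another three or four months for T1 seed, then look for 3:1 segregation and compare growth and agar penetration with non-transgenic siblings.

While you wait, develop the chamber with wild-type seedlings. Tomato roots are thick, so you'll mostly see the outer cell layers, and the tip must meet the hard agar right beside the coverslip, within your objective's working distance.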